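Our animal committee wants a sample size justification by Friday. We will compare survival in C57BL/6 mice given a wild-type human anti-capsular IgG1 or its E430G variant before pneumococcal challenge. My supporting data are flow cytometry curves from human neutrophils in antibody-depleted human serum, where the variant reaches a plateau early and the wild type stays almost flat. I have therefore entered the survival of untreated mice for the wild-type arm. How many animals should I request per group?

Your flat curve was measured with human complement, but the animals will supply their own. Wild-type IgG1 can look almost inert in human serum yet promote phagocytosis in mouse serum and protect mice. Treating that arm as untreated could leave you badly underpowered, because halving a survival difference roughly quadruples the animals needed.

Before fixing numbers, titrate both antibodies twofold from 8 µg/mL with human neutrophils in 2.5% C57BL/6 serum, which is usually sufficient, and in 2.5% depleted human serum. For each serum, include no antibody, irrelevant IgG1, and both candidates with heat-inactivated serum (56°C, 30 minutes). From the raw curves, calculate wild-type concentration divided by variant concentration at equal uptake. If that ratio falls in mouse serum, plan for a smaller effect.

Do not convert the ratio into survival or dose, since support for this prediction is thin. Request a pilot with irrelevant IgG1, the variant, and wild type at both the same dose and about triple it. Record bacteremia and survival by sex, then size the main experiment from a cautious reading of that pilot.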